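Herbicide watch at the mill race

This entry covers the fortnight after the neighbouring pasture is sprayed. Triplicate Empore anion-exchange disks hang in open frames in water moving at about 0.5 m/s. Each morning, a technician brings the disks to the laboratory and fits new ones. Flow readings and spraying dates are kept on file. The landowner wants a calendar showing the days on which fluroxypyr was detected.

1. Deploy the disks bare, as planned. Fast river water can weaken an uncovered disk after roughly a week of continuous exposure, but each disk here spends only one day in the river. The campaign's length does not matter, and the faster uptake of an open face helps detection.
2. Condition each new set with acetone, methanol, water, 1 M sodium hydroxide and water to ready the sorbent. Carry the disks wet so that they stay conditioned.
3. Record the exchange time and each disk's appearance, so that every result can be tied to its exposure.
4. Dry the retrieved disks and elute each with 10 mL of 9:1 ethyl acetate/acetic acid. Include a spiked disk to reveal poor recovery and a blank to reveal contamination.
5. Evaporate all the acetic acid, since it interferes with methylation, and then methylate and analyse the extracts.
6. Compare the triplicates and mark each day as detected or not detected. No sampling rate is needed because the calendar reports no concentrations.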